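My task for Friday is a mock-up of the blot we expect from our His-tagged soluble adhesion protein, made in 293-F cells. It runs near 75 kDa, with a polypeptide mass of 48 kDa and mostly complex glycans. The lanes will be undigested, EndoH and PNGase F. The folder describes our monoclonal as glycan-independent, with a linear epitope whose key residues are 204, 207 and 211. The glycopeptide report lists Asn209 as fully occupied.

PNGase F edits the polypeptide as it strips it, leaving aspartate at every formerly glycosylated asparagine. Here that means a new negative charge between key residues 207 and 211. Neither "glycan-independent" nor the omission of 209 from the key residues tells me the antibody will accept it.

So I won't draw the obvious bold band at 48 kDa. With no record of binding after digestion, I'll draw a dashed outline captioned "protein present, may not be detected". The undigested band goes at 75 kDa. I'll put the EndoH band close to it, since that enzyme spares complex glycans and keeps the asparagine anyway.

Beside this I'll sketch an anti-His blot and a Coomassie gel, both showing the 48 kDa product, plus an enzyme-only lane staining near 35 kDa. If those appear, a blank means failed recognition. Two empty blots would send me to check transfer, and no stained product would suggest loss.

I should say that this forecast rests on slim evidence. Peptides with asparagine or aspartate at 209 would test the proposed cause.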